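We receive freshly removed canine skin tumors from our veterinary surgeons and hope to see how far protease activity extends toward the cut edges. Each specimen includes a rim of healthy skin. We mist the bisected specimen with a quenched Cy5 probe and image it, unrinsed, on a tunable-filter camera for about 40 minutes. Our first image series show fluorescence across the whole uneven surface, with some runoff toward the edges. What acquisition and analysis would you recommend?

Most people would fit one Cy5 spectrum and subtract the opening frame. That removes a fixed offset, but intact probe emits light and yours is moving. Edges collecting runoff would look falsely active, while draining areas would be underestimated. Instead, try distinguishing intact probe by its spectral shape.

1. Holding settings constant, scan from 630 to 850 nm in 10 nm steps. Capture the untreated specimen and bare stage first.
2. Immediately after misting, take an intact reference from healthy skin. Tumor is unsuitable because it can begin activating within a minute.
3. Take an activated reference from tumor once activation peaks.
4. Subtract each location's autofluorescence from its reference.
5. Unmix the whole series against these four fixed spectra with nonnegative weights, and map only the activated component.

Healthy skin should remain low in that map, and an inhibitor should reduce the tumor signal. Support for the shift comes from just one probe and instrument. If your two probe spectra coincide, or their weights seesaw erratically, return to a single dye spectrum with baseline subtraction and an inhibitor control.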